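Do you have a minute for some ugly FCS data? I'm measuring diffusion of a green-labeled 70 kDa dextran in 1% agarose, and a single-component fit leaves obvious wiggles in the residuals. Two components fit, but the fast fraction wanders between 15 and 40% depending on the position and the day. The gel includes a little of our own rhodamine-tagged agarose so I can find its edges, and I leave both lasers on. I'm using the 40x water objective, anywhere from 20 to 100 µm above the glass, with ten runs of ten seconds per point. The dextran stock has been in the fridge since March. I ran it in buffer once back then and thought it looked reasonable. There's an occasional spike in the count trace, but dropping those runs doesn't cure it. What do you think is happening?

My best bet is free dye or small labeled fragments in the dextran stock, whether there from the start or released since March. That explains a fast component, but it should be uniform in an equilibrated gel. The wandering probably comes from a poorly constrained fit, or from the next two suspects.

One is the rhodamine agarose, whose free dye and loose chains can diffuse and add a component if any emission reaches your green detector. Find the edge, then switch that laser off and use a narrow green bandpass, since 488 nm also excites rhodamine weakly. The other is a distorted focal volume. Set the correction collar for maximum counts per molecule on every coverslip, and stay at 20 to 30 µm for now.

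To separate these, first measure about 10 nM Alexa 488 or similar in buffer. If that won't fit one component plus triplet, fix the optics. Next, run your dextran in buffer. Expect roughly 40 µm²/s, against about 400 for free dye, so a fast component near the dye's diffusion time implicates the stock. Clean it on a desalting column or with several washes in a 10 to 30 kDa spin filter, or replace it, and freeze aliquots. Finally, measure tagged gel without dextran, with the second laser on and off. Any correlation there comes from the gel.

If the gel contributes, don't rely on water washes, which can leave unbound dye even after weeks. Dissolve the tagged agarose in DMSO, precipitate with acetone, soak in acetone overnight, then rinse and dry. This may not work for every dye, so bleach a rhodamine spot in the recast gel and check that it stays dark.

When fitting, fix the structure parameter and fast diffusion time from your calibration, and include a triplet term. Try halving the power, since a changing fraction points to blinking or bleaching. If the label is FITC, work near pH 8 to limit protonation flicker. The spikes are probably aggregates, so spin the stock for ten minutes at top microfuge speed.

If clean dextran still misfits in untagged gel, you're probably seeing its size spread plus real pore variation. Use an anomalous diffusion fit and report diffusion times relative to buffer across ten or more positions.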